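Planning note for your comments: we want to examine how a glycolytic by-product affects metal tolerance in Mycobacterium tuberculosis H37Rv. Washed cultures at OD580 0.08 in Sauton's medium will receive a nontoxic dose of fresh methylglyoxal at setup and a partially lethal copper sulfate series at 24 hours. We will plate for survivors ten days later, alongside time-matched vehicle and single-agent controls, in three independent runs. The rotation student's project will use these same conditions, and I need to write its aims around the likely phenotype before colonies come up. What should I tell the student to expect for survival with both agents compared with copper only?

The obvious expectation is extra killing, since methylglyoxal reacts with thiols and copper attacks thiols and iron-sulfur proteins. But that requires the two stresses to overlap, so I want to compare their timing.

Methylglyoxal reacts with thiols quickly and with amino groups over hours to days. Your culture is dilute, which limits cellular clearance, but Sauton's contains tens of millimolar asparagine as a possible sink, and a nontoxic dose is one the cells can evidently handle. I would expect much of that single pulse to be spent by 24 hours. Meanwhile, the cells have had roughly a generation to respond, and proteins made in that time can persist for days in such a slow grower.

What might they have made? The copper-sensing repressors RicR and CsoR both bind the metal through cysteines. An electrophile could plausibly disturb those sensors, or release copper from cellular thiols, and switch on copper defenses along with general thiol stress responses. Pretreated cells would then meet copper already prepared, while the controls would have to respond as they were being damaged. Lingering adducts could work the other way, but that seems less likely to dominate at a harmless dose.

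Could the readout mislead? Ten days allows survivors to regrow, so the counts will reflect both killing and recovery. Your time-matched controls should reveal any growth effect of methylglyoxal alone, and its contribution as a carbon source is trivial beside the glycerol in the medium.

I would tell the student to expect higher survival with both agents than with copper only, most visibly at intermediate copper doses. My confidence is moderate, since this is an inference from chemistry and timing. Write the aim as testing whether methylglyoxal pre-exposure alters copper tolerance, with protection as the working hypothesis and no later aim depending on sensitization.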